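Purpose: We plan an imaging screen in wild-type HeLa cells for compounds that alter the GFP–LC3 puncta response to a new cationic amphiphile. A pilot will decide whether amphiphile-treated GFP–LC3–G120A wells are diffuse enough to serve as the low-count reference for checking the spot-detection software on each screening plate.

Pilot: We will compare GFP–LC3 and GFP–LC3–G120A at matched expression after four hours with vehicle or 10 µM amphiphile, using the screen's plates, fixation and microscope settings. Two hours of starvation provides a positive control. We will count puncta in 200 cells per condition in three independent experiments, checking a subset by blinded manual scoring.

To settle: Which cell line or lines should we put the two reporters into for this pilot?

The G120A reporter lacks the glycine needed for lipidation, so it should stay off autophagic membranes even in cells with intact autophagy. It can still bind p62 and enter protein aggregates, however. A cationic amphiphile may impair lysosomal clearance enough for those structures to accumulate, so there is a real risk of G120A spots after four hours at 10 µM. That is what our pilot needs to find out.

We could be tempted to use an ATG5 or ATG7 knockout as a cleaner negative background. But G120A already cannot be lipidated, and chronic loss of autophagy builds up p62 bodies that can recruit it. Blocking the pathway further could therefore raise the count and make us reject a reference that works in ordinary HeLa. A p62 knockout risks the opposite mistake, giving diffuse wells that we couldn't reproduce in the screen.

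Endogenous LC3 might seem another reason to use an edited line, since it supports autophagosomes whose cargo could include some mutant reporter. That would matter if we wanted to prove that every spot represents lipidated GFP–LC3. We only need to know whether these wells give reliably low counts, and any recruitment that occurs in our screening cells is part of the answer.

Expression could also mislead us, because excess reporter encourages aggregation and a bright cytoplasm can hide spots. We are already matching expression and using the screen's imaging settings, while blinded scoring will help separate real puncta from software errors. Starvation will show whether the normal reporter responds, so a general detection failure shouldn't pass for a diffuse mutant.

We should put both reporters into the same wild-type HeLa stock that we will use for the screen, as two separate populations, and run the pilot as written. We can't yet be sure that G120A will stay diffuse, but we can be confident that this is the right background in which to decide.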